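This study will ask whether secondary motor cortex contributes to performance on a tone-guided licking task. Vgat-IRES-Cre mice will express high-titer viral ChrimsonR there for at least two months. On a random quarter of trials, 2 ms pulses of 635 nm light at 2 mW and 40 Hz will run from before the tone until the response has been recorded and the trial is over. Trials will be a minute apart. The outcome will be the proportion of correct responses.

**Interpretation of light trials.** Driving these GABAergic neurons faster than 10 Hz leaves cortical inhibition after the light ends. That matters when a study assigns a deficit to one epoch, because suppression may extend into the next, and such a study should use the lowest fully effective rate. Our illumination spans the entire trial, so there is no adjacent epoch to protect. Any remaining inhibition falls in a minute-long interval, which gives ample time for recovery. The 40 Hz train will therefore be retained.

**Primary comparison.** For each mouse, we will calculate the proportion correct on light trials and subtract the proportion correct on no-light trials. We will report the mean difference with a 95% confidence interval, treating the mouse as the unit of replication. Omitted responses will be tabulated separately.

**Trial inclusion and conclusion.** No-light trials that follow a light trial will stay in the control set. A reliable fall in accuracy will be reported as evidence that this cortex contributes to performance over the trial as a whole.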